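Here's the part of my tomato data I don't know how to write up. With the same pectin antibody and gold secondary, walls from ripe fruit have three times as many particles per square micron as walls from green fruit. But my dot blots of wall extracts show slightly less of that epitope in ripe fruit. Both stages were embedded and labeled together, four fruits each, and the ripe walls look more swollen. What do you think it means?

Most likely the epitope is more accessible in ripe walls, without being more abundant. Gold labels only what is exposed at the section surface, and as the wall loosens during ripening, antibodies can reach pectin that was previously masked. Swelling alone should lower the count per square micron by spreading the same material over more area, so it can't directly explain the increase.

There are three explanations I'd consider, in this order:

1. The epitope is masked in green walls. Pretreat sections of both stages with a pectinase-free xyloglucanase or cellulase, alongside buffer controls. If green labeling rises toward ripe, that supports masking, although no change wouldn't exclude it.

2. The blot underestimates ripe pectin. Ripening makes pectin shorter and more soluble, so it can be lost during wall preparation or bind poorly to nitrocellulose. Test all fractions, including the washes, by competitive ELISA, which doesn't require the sample to stick to a surface.

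3. The methods sample different things. Extracts average the tissue, while micrographs may favor strongly labeled cell corners or middle lamella. Recount by wall region, and check whether blot loading was matched by wall mass, uronic acid or fresh weight.

Use the four fruits per stage as your replicates, and measure wall thickness on your existing images to document the swelling. If you can do only one more experiment, I'd choose the unmasking test.

For now, you could write: "Gold labeling density was approximately threefold higher in ripe than in green walls, whereas dot blots showed slightly less extractable epitope. Together with the swollen appearance of ripe walls, this is consistent with increased epitope accessibility during ripening, although differences in pectin recovery or membrane retention cannot be excluded."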